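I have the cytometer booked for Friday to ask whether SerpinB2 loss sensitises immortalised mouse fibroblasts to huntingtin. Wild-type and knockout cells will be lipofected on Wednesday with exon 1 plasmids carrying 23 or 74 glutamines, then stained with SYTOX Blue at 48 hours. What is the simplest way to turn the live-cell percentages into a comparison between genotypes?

Most people would divide Q74 by Q23, but expect that to give roughly one in both genotypes. Wild-type cells tolerate both plasmids, while the knockout is hurt about equally by each, so its sensitivity cancels out.

On Wednesday, treat extra wells of each genotype with lipofection reagent only, and check that the plasmid wells transfect comparably and well. On Friday, score attached and detached cells together. Divide the Q23 and Q74 live percentages separately by that genotype's reagent-only percentage, and base your comparison on all four resulting values.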